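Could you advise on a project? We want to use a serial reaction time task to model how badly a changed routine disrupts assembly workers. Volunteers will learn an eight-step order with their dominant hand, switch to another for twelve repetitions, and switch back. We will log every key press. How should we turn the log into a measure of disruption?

Your switch lasts long enough to contain several phases, and merging phases lets the mild ones mask the severe one. Plant pathologists meet this when a resistance gene reduces yellowing but leaves curling, so that a combined score undersells it.

Your later repetitions could similarly mask the first, making the change look painless. Gaze evidence suggests that people begin adapting within two or three repetitions and take about as long to readjust, so contrasting whole blocks probably understates disruption at both ends.

Plot median correct reaction time repetition by repetition. Decide now on an early window, provisionally two repetitions, and subtract the end of training to obtain initial cost. Report adaptation separately, as early minus late transfer adjusted for training drift, and treat the switch back as recovery.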